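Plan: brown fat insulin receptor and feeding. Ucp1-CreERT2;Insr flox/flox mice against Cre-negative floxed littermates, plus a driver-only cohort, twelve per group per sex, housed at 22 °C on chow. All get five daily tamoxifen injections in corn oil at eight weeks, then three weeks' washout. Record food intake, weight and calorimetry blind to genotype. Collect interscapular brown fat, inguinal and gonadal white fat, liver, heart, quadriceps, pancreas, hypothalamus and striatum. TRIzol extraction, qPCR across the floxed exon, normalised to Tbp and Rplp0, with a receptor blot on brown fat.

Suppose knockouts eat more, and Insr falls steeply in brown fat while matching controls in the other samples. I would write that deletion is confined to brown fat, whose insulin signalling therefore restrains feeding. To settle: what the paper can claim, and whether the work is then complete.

The claim has two links, that deletion causes the extra eating and that the relevant deletion is in brown fat, so I'll take them in turn. Tamoxifen can disturb appetite and adipose tissue, but every group receives it and has three weeks to recover. The driver-only cohort covers effects of the transgene itself. Housing at 22 °C imposes mild cold stress, which limits the finding to that temperature without invalidating it, and calorimetry will help show whether eating tracks expenditure. The blot confirms that receptor protein is lost.

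Confinement is harder to establish. Ucp1 drivers are not guaranteed to be silent outside fat, and activity in small neuronal populations, including hypothalamic ones, is a real possibility. Adult induction avoids recombination from developmental expression, but tamoxifen reaches the brain and would act on any cell expressing the driver then. That matters particularly here, because neuronal insulin signalling itself restrains feeding.

Would the hypothalamic qPCR catch this? I doubt it, because Insr is widely expressed in neurons, glia and vessels. As a rough illustration, complete deletion in cells supplying two percent of the transcript would lower the total by two percent, well within assay noise. Those few cells could still change appetite. Normal bulk values therefore exclude widespread deletion only, and the brainstem is not sampled at all.

I would write that Ucp1-CreERT2-driven Insr deletion increases food intake, with strong loss in brown fat and no detectable reduction in the other bulk samples. I am confident that confinement remains unproven, although brown fat may well be responsible. Before calling the work complete, I would add one thing: map recombination at cellular resolution, using a Cre-dependent reporter under the same tamoxifen schedule and sectioning the brain, especially hypothalamus and brainstem. A clean map would make the brown fat interpretation reasonably secure. Labelled neurons in feeding circuits would leave a real risk of a central cause, and the paper should then leave the responsible tissue open.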